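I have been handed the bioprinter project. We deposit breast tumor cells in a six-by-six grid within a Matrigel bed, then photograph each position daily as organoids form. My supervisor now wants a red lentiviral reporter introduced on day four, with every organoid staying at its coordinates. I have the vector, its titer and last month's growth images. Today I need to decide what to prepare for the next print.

I should print into a 1:1 mixture of Matrigel and 0.5 wt% alginate microgels. Our usual bed would keep nearly all the organoids unlabeled once set, and recovering them for transduction would destroy the grid. My instinct says that Matrigel between the particles would still stop the vector, but that instinct is wrong, and bulk alginate pore sizes are no guide either. I can provisionally expect eight or nine positive organoids in ten.

I will prepare 0.5 wt% alginate with 0.1 wt% calcium carbonate, add acetic acid dropwise at 1:500, and stir overnight at 1,000 rpm. Next I will blend for one minute, strain through 100 µm, and pellet at 20,000g for 20 minutes. After two overnight medium exchanges to neutralize and equilibrate, I will pellet again and mix with Matrigel at 4 °C. I will print at one shallow depth and set at 37 °C for 5–10 minutes.

Evidence across reporters is thin, so I will pilot dose and exposure on spare grids, scoring both positive organoids and labeled cells within them.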